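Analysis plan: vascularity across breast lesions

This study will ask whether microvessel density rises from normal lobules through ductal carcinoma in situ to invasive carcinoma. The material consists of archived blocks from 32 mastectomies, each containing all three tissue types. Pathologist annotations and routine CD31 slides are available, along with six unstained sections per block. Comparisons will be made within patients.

The primary endpoint will be (CD36-only + CD31-only + double-positive vessels) / stromal area. Normal lobular capillaries often display CD36 without detectable CD31 or von Willebrand factor, invasive tumors mainly display CD31, and vessels around in situ lesions span both patterns. The routine slides could thus suggest a rising trend even if density were constant.

1. We will co-stain for CD36, CD31, and vimentin, the last to help exclude plasma cells. CD31 will be titrated on lobular capillaries, with thresholds set against no-primary controls.
2. Fields will be sampled by anatomy, separating intralobular, interlobular, and lesion-associated stroma.
3. A pilot will assess CD36-only profiles for single-file erythrocytes, laminin sheaths, and continuity with CD31-positive vessels.
4. Each vessel will be scored once, with adipocytes excluded and pericytes merged.
5. Paired comparisons will cover total density and each marker class's proportion.

Because the pattern has not been consistent across laboratories, we will verify it by reporting each tissue's CD36-only fraction, and the trend obtained with CD31 alone, at several plausible thresholds.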